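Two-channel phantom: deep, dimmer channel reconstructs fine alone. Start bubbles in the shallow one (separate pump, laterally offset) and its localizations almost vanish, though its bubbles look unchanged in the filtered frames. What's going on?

Most likely your detector judges each bubble against the rest of the frame. If it normalizes to the frame maximum, or uses a percentile or whole-image standard deviation, bright shallow bubbles raise the cutoff above the deep ones. The other strong candidate is a limit that keeps only the N brightest peaks per frame, even if N exceeds your expected bubble count, since clutter and noise may also take slots. Shadowing or a shifted SVD cutoff would have changed the filtered bubbles, provided you compared them on a fixed display scale.

To check, crop the filtered two-channel data to the deep channel, before any normalization, and rerun localization. If the detections return, plot the counts per frame from the uncropped run. A flat ceiling means a cap, so raise it until it is never reached. If false detections then appear outside the channels, suppress clutter and noise before localization. If there is no ceiling, log the effective threshold and look for a jump when shallow bubbles arrive. Replace it with a fixed, depth-dependent one, starting around four to five noise standard deviations above the background in bubble-free frames.

If cropping changes nothing, count candidates after each rejection step, especially tracking, since some pipelines only export localizations belonging to accepted tracks. Processing each channel separately from the clutter filter onward is a sound fallback.

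Keep the deep-only recording as your benchmark. After the fix, its count per frame should roughly match the deep count with both pumps running.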